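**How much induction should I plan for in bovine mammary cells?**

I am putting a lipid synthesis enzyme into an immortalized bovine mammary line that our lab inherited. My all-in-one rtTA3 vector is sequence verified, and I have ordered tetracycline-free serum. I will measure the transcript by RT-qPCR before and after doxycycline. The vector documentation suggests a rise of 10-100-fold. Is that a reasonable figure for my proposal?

**Best answer:** That depends on what is already in your cells, so get their derivation records first. Some lines were immortalized using Tet-Off and still make its activator, tTA. It recognizes the same operators as rtTA3 and would run your enzyme in plain medium. Doxycycline would then just change which activator is bound, so your figure could be one or two orders of magnitude too high. The special serum would leave tTA fully active.

To check, transfect the parental line with a Tet-responsive reporter that carries no rtTA, and treat half the wells. A strong signal that falls with doxycycline points to tTA.

Then sample your own construct at 0, 24 and 48 hours, with and without drug. Subtract reference Ct from transgene Ct to get ΔCt, and compute induction as 2^(untreated ΔCt − treated ΔCt). Abundant transcript with a ratio near one suggests it was on all along.

Continuous expression has been reported in the human line HGrC1, but extending that to other tTA-positive lines is reasoning from mechanism. If yours lacks tTA, keep your estimate.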